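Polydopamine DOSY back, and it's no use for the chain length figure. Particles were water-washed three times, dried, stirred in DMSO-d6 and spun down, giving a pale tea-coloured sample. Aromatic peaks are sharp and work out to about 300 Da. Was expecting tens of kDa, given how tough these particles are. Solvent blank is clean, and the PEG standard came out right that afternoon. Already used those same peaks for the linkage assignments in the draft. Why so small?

Most likely I measured only the small molecules that leached out. Polydopamine barely dissolves in DMSO, and a pale supernatant suggests nearly everything stayed in the pellet. Sharp peaks at about 300 Da fit trapped monomers and dimers that survived the water washes. Any large species in solution could be too broad to see, and toughness needn't mean long chains, since crosslinking, stacking and hydrogen bonding can also provide it.

The blank and PEG clear the solvent and calibration. The bigger problem is the draft, because those linkage assignments describe the extract and can't stand for the particles.

Next steps, in order:

1. I'll overlay the spectrum with dopamine hydrochloride in DMSO-d6, then spike the sample. Matching aromatics around 6.4 to 6.7 ppm would mean leftover starting material, which can look heavier than it is against PEG. Distinct peaks would suggest small oxidation products.
2. I'll re-extract the pellet twice with fresh DMSO-d6. Fading peaks with an intact pellet would confirm leaching, and integration against a weighed internal standard, with a relaxation delay of five times T1, will show how little of the mass they represent.
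3. For bulk structure, I'll get solid-state 13C CP-MAS on the extracted, dried pellet, allowing roughly 30 to 100 mg depending on the rotor. Dipolar dephasing will help separate protonated from substituted carbons.
4. If that isn't available, I'll use alkaline peroxide degradation with HPLC for the pyrrole acid markers PDCA and PTCA, supported by IR and XPS, and make narrower claims about the units present.

The chain length figure should go. GPC would have the same solubility bias, and MALDI favours whatever desorbs easily. I can report particle size by electron microscopy instead and keep the DOSY in the supplement, labelled as the DMSO-soluble fraction. The linkage section needs rewording before the draft goes to anyone.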